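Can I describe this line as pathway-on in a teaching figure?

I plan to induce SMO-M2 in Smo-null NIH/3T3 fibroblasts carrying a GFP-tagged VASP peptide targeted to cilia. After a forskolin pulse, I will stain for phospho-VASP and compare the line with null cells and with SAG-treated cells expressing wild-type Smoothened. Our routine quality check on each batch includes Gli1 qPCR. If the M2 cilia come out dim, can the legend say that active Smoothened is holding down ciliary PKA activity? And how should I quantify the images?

Best answer: Yes, the ordinary reading is right for this construct.

Dim cilia can mislead when they are used to decide whether a Smoothened variant signals. The pseudosubstrate mutant W622A/R632A/R633A, for example, lowers this reporter in SAG-treated fibroblasts without inducing Gli1. But you are using SMO-M2, which is constitutively active and both suppresses the reporter and induces Gli1. You are illustrating a variant whose activity is already known, in the cell system where both effects are established.

I would do the work in this order.

1. Without SAG, titrate forskolin to an intermediate response, so that the signal has room to move. Confirm that the PKA inhibitor H89 blocks that response.
2. Induce the constructs, and check that M2 and agonist-treated wild type have comparable Smoothened levels in their cilia.
3. Give the wild-type reference and a set of null cells 100 nM SAG for 24 hours, keeping untreated wells alongside. M2 needs no agonist to be active.
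4. Stimulate with forskolin, then fix and stain. A pulse of 100 nM for 15 minutes works, subject to your titration.
5. Outline cilia using GFP. An outline based on the phospho stain would miss the dim cilia that you want to show.
6. Subtract the surrounding background in each channel. For each cilium, calculate (phospho-VASP minus its background) divided by (GFP minus its background).
7. Confirm that SAG-treated wild type falls below null. If it doesn't, repair the assay before making the figure.

Results with Smoothened mutants in this assay differ between labs, so glance at the Gli1 value from your routine batch check to confirm that your M2 line behaves as expected. That takes no extra experiment. Then go ahead with the legend, naming the variant as SMO-M2 and stating that the cells were stimulated with forskolin.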